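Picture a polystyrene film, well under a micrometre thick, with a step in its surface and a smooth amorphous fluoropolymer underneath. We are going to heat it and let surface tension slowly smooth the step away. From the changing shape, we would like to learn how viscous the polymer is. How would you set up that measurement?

You need two films, because even this gentle flow makes polystyrene slide over the fluoropolymer. For long chains, the slip length levels off near 350 nanometres. Ignore it, and theory says your viscosity comes out severalfold too low. One profile cannot reliably tell you whether the melt is runnier or is sliding. So heat an identical film on bare silicon right beside it. Fit that one without slip to get surface tension over viscosity. Hold that ratio and the measured thicknesses fixed, and fit only the slip length on the fluoropolymer. Take your viscosity from the silicon.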